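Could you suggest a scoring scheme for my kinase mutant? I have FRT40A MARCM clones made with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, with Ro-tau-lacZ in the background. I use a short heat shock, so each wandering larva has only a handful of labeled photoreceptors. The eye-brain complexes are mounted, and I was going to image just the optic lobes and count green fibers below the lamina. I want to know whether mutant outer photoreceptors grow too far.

Expect one green bundle that isn't clonal. Bolwig's nerve, the larval optic nerve, lights up despite Tub-Gal80, so your scheme would add a false overshoot to every lobe.

Look first at unshocked larvae of the full genotype. The evidence for this labeling is slim and qualitative, so confirm it in your stock.

Then image the entire disc, stalk and lobe, and exclude the nerve before scoring. It runs from near the mouth hooks across the disc, where it has no cell bodies, and through the stalk to the larval optic neuropil. If it's absent, check dissection, imaging depth, driver and reporter.

Count only axons you can follow back to green cell bodies in the disc. Identify R8 with nuclear Senseless and R2-R5 with your lacZ marker, remembering that the latter also labels the nerve. Score wild-type clones identically, because a few R2-R5 axons near the nerve normally reach the medulla.

Clone-free samples should score zero. Worry about missing Gal80 when the whole photoreceptor field glows, but keep samples showing just the nerve.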